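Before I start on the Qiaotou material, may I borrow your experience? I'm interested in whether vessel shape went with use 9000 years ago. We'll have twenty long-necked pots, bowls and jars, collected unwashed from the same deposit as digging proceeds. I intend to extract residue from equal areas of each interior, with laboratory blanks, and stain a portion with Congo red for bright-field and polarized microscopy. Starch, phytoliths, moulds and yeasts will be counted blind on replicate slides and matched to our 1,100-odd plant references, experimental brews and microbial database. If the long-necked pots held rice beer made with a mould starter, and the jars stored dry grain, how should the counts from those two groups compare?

My first thought is the burial soil, which laboratory blanks won't capture. At roughly thousands to millions of phytoliths or fungal particles per gram, a few adhering milligrams could contribute noticeably, although soil starch is usually sparse. To create a severalfold difference between shapes, though, soil would have to favour one form and supply gelatinised rice starch, starter moulds and budding yeasts together. With one deposit and equal sampling areas, I think that unlikely. It should mostly add shared background, which exterior scrapings and adjacent sediment can measure.

I also wonder whether brewing would exhaust the starch. A gram of rice holds roughly billions of granules, and counting needs only tens to hundreds, so incomplete digestion should leave enough, preservation permitting.

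I would therefore expect the long-necked pots to show clearly more yeasts, including budding cells, more Aspergillus- or Rhizopus-like moulds, and a higher proportion of pitted or gelatinised starch that takes Congo red and has weakened or lost extinction crosses. The jars should show mostly intact, unstained, birefringent starch, with few yeasts and only scattered moulds. Total starch and husk phytoliths could be as high or higher in the jars, so I would rest the distinction on damaged starch, moulds and yeasts occurring together.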